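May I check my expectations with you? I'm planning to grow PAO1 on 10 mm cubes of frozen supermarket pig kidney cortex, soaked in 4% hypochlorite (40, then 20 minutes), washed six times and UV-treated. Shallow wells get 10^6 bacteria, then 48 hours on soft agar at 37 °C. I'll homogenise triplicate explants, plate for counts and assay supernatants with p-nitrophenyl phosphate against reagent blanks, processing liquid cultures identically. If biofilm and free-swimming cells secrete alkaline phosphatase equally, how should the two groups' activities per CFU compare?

It helps to follow an enzyme molecule that is already in the cube before your bacteria arrive. Kidney cortex is packed with proximal tubules, whose brush borders are among the body's richest sources of alkaline phosphatase. That molecule survives freezing and thawing well. During the hour in hypochlorite it is destroyed if it sits near the surface, but bleach is consumed by the protein it meets, so a molecule several millimetres inside is probably protected. The washes leave it anchored to its membrane, and UV never reaches it.

It then spends 48 hours at 37 °C while autolysis and Pseudomonas proteases and lipases loosen the tissue. Some activity will be lost, but homogenisation releases the remainder as soluble enzyme and small membrane fragments that stay in an ordinary supernatant. There it hydrolyses p-nitrophenyl phosphate just as the bacterial enzyme does. Your liquid cultures contain none of it, and reagent blanks cannot subtract it.

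Could this background be small enough to ignore? It would have to be well below the bacterial signal, yet you are homogenising roughly a gram of enzyme-rich tissue. Meanwhile, PAO1 makes alkaline phosphatase mainly when short of phosphate, and cells on decomposing kidney probably have plenty. Even a small surviving fraction of the pig enzyme could dominate.

I would therefore expect the explants to show higher activity per CFU, probably much higher, even with equal bacterial secretion. Run uninoculated cubes through the whole procedure first to measure the background, bearing in mind that subtraction will be imperfect because bacteria alter enzyme release and breakdown. Cubes carrying a phosphatase-deficient PAO1 mutant would be a better control. For the secretion question itself, I would grow the biofilms on an inert support in the same defined medium as the liquid cultures, with matched phosphate.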